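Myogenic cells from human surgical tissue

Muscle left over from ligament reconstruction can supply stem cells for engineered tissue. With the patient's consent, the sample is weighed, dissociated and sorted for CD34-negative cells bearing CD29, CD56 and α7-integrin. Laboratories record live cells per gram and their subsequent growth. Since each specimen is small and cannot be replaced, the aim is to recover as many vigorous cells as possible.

Most workers first try digesting for longer. However, digestion stimulates p38 and JNK, which undermine the survival of the cells being released. Instead, keep both inhibited until sorting ends, using 10 µM SB202190 and 2.5 µM SP600125 (one-tenth as much for specimen collection and rinses). Allow about 40 minutes in enzyme, decanting freed cells onto ice at the midpoint and replenishing the solution.

Human evidence is thinner than mouse evidence and does not separate drug effects from timing. Split an early specimen between inhibitors and DMSO, digest equally, and compare viable yields.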